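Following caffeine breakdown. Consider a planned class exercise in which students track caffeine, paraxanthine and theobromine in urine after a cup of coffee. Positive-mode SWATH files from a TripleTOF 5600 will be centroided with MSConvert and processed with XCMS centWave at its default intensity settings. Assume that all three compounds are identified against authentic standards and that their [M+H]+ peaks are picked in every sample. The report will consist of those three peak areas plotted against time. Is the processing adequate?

The processing is adequate for this purpose. Default centWave settings cause trouble on such data when an analyst needs to infer neutral masses. The prefilter, `c(3, 100)`, passes most protonated molecules but eliminates most adducts and fragments, leaving CAMERA without a mass for half or more of the detected compounds. That kind of work calls for disabling the prefilter and lowering the peak-shape correlation cutoff.

Here, the standards have already settled the identities, and the only measurements are the areas of three protonated ions. A discarded sodium adduct enters no calculation. The default can also miss protonated ions in urine, but these three are picked in every sample. Disabling the prefilter would produce a much longer feature table, with an unproven effect on quantitative precision, to recover ions that the exercise never uses.

Students should therefore keep the default, match each target by m/z and retention time, and inspect the integration boundaries as usual. They can then plot the three sets of areas against collection time.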